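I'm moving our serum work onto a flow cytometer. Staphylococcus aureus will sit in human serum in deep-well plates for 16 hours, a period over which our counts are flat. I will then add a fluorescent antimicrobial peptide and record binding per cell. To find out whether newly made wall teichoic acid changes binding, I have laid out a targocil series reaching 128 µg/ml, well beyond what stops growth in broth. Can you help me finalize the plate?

A drug concentration tells you how much was added, and only a measurement of the polymer tells you how much synthesis was prevented. In non-dividing S. aureus in serum, targocil can leave D-alanylated wall teichoic acid (WTA) elevated even at the top of your series. Your cytometer could therefore give a precise, flat dose response without the accumulation ever having been stopped. Inhibitors of the first enzyme, TarO, are a better starting point than this export inhibitor.

1. Add separate wells containing tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml, present for all 16 hours. Keep some targocil wells for comparison.
2. Include serum-only wells and exponential broth cells. Fill the plate from one serum batch, and prepare enough matching wells to pool for extraction.
3. Plate each condition for viable counts to establish that the doses are sublethal. Steady counts do not show that a drug is working.
4. Extract WTA from equal numbers of cells. Run native polyacrylamide gels, quantify the alcian blue staining, and assay D-alanine enzymatically from the same material. Peptide fluorescence cannot replace this step, because its dependence on WTA is what you are testing.
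5. Calculate (inhibitor − broth)/(serum − broth) for polymer and for D-alanine. Zero means the rise was prevented, and one means it was untouched. Revise any treatment that is not near zero before interpreting its histograms.
6. Expose every group to the peptide in serum, including the broth cells, so that protein binding is comparable.
7. Follow peptidoglycan in parallel wells with a fluorescent D-amino acid. Tunicamycin can inhibit its synthesis too, so require agreement with tarocin A1.

If binding stays the same under both verified blocks, it does not depend on the added WTA, although older WTA could still matter. The inhibitor ranking has little testing behind it, so let your own extracts decide which wells to trust.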